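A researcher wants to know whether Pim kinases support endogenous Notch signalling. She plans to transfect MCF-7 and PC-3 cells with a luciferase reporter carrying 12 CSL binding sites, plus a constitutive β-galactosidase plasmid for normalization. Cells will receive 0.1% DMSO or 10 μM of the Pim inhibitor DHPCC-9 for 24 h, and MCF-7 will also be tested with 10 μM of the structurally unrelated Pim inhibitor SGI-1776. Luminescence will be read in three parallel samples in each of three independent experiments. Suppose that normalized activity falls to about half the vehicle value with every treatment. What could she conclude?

Let's start with what this reporter relies on. It is easiest to interpret in cells with strongly activated Notch, where CSL-dependent transcription dwarfs basal promoter activity. Here we need endogenous signalling to supply that margin. Both MCF-7 and PC-3 express Notch receptors and ligands, and twelve binding sites provide sensitivity, so a useful signal is plausible. A gamma-secretase inhibitor would show how much of it depends on Notch cleavage.

Next we ask whether sick cells or a suppressed reporter could give the same result. Cell loss and broad reductions in expression affect β-galactosidase too, so normalization removes much of that. The correction is imperfect because luciferase turns over faster. Still, if roughly half the control enzyme predates treatment, we would need protein synthesis to fall by about two thirds to halve the ratio. That should show up as clearly lower raw β-galactosidase readings. Direct luciferase inhibition would require two unrelated compounds to interfere to a similar degree, which is less likely than an effect on their shared target. Off-target activity at 10 μM is possible for either drug, but their agreement in MCF-7 weighs against it as the whole explanation.

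Provided raw β-galactosidase is broadly maintained, we can reasonably conclude that Pim activity supports endogenous CSL-dependent Notch reporter activity in both lines, with stronger evidence in MCF-7. The result does not identify the Pim isoform or show direct phosphorylation of Notch. Pim knockdown, a mutated-site reporter and endogenous Notch target transcripts would be the natural ways to extend it.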